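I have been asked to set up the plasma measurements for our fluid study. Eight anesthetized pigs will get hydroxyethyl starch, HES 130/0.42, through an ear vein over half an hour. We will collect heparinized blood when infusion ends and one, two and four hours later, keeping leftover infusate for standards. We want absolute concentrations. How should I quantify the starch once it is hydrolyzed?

My standards will never have been inside a pig, while my samples will. If the mix of forms changes in between, a reagent that sees just one form will mistake that change for loss. I know this from arterial plaques, where Mac-2 staining undercounts macrophages as fewer of them carry its target.

An enzymatic glucose kit would be my Mac-2, since it ignores hydroxyethylated units. Their share rises in the circulation, probably through faster removal of lightly substituted starch, so my concentrations would come out low.

I might have guessed that only late samples would suffer, but with this product most of the shift occurs during the infusion itself. A total-glucose assay should read about 15–30% higher from my first tube to my last. I will digest with hot alkali, precipitate with ethanol, hydrolyze with acid and neutralize, treating standards identically. Each hydrolysate will get both the kit and o-toluidine, which sees substituted glucose too, and I will report o-toluidine throughout, peak included.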